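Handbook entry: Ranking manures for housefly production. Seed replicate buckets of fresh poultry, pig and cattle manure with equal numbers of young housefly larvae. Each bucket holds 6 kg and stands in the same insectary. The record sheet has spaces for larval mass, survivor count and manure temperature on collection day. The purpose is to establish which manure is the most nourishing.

Moist, unsterilised materials in bulk generate heat, each on its own schedule. Buckets that agree on collection day may have differed greatly earlier.

1. Probe every bucket's core at least daily from filling, because a late reading cannot reveal an early peak.
2. Weigh some larvae at each visit, to see whether growth falters during or after heating.
3. Compare the complete temperature curves before ranking. Where they diverge, credit the result to the manure and its heating together, since larvae that overheated can look underfed.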